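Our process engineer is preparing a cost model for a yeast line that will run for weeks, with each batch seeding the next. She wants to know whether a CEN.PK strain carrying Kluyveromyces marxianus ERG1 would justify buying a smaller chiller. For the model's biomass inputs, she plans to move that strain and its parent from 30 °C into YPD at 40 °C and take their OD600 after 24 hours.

First-day densities do not represent later batches of these strains: at 40 °C, the ERG1 replacement's lead becomes detectable only in the third daily passage. Her model would therefore leave out a real benefit and could favour the wrong chiller.

She should keep five independent cultures per strain at 40 °C for about seven passages, measuring OD600 every 24 hours and diluting to 0.1 in fresh YPD. A two-sided Welch's t-test compares the strains at each passage. She should enter the stable, late-passage densities into the model and price the cooling from those.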